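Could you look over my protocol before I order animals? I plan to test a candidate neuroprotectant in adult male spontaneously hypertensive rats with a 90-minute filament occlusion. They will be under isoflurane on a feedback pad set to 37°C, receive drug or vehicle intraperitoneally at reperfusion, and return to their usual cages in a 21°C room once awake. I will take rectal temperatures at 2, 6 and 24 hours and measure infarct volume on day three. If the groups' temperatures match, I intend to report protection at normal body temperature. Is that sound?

Add six hours of warmed recovery, and start measuring core temperature as soon as each rat wakes.

Rats held at normal temperature during isoflurane surgery can still lose 2–3°C within about an hour of waking in a 21°C room, even on vehicle alone. Your first reading could miss the lowest point, and because cooling protects the brain, that matters for your infarct volumes. Lingering impairment of temperature regulation is the likely reason, though surgery or the injection may contribute. The dip is known in your strain after abdominal surgery without stroke. Whether stroke changes it isn't established, so don't rely on stroke fever to cancel it.

Here is what I would do.

1. Keep the feedback pad during surgery.
2. At waking, put each rat in its own cage, with half the floor over a 37°C mat, for six hours. It will stay warmer than in an unheated cage and can move off the heat. Book the cages and mat space now.
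3. Try the arrangement on four to six rats, including stroke and drug-treated animals. Take readings at waking and at 20, 45, 60, 90 and 120 minutes.
4. If any rat drops below about 36°C, adjust the warming and repeat. If any exceeds about 38.5°C, reduce the heat and look for fever.
5. In the main experiment, measure from waking and record the air temperature beside the cages. Implanted loggers reading every five minutes for 24 hours work well if you can accept the implant surgery. Your later rectal readings remain reasonable for group averages once the rats are warmed.
6. Examine the actual temperatures in each group. Matching curves argue against a large drug effect on temperature, but both groups could be cold.

Claim protection at normal body temperature only if the readings from waking onward support it.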